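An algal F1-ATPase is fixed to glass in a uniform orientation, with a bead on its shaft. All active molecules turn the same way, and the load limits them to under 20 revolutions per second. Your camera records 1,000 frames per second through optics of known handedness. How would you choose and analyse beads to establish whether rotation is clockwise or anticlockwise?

Model answer. Undersampling can make a wheel seem to turn backwards, but at least fifty frames per revolution rules that out.

A subtler issue is that choosing examples by appearance tends to exclude real but inconspicuous ones. Vaccine developers who insist on detectable particles, for instance, can reject antigens that would immunise well. Likewise, keeping only clear circles can discard most working motors and favour slow ones, lowering Vmax without spoiling the kinetic fit. A mean speed would therefore need directional power spectra for both selection and measurement.

For selection to mislead, however, the omitted motors must differ in the property being reported. Here fast and slow molecules share one direction, so even an unusually slow subset gives the right answer.

I would pick beads with clear circular orbits from several chambers containing ATP, plot cumulative angle over many turns, and read the sign of the slope. After allowing for the optics, I would report the direction and the side from which it is viewed.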